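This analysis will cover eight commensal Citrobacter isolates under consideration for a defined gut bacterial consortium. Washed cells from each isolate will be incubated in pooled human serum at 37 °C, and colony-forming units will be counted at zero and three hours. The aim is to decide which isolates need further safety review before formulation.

Each isolate will be tested after 24 hours of shaking at 37 °C in each of two media, LB and M9 with 0.5% glucose and 1 mM thiamine. LB alone is insufficient because E. coli Nissle 1917 is killed by serum after LB but multiplies in it after M9 glucose. As that shift is unproven for Citrobacter, this pairing is our starting point, with Nissle's reversal checked in every run. Final counts will be divided by initial counts separately for each medium. Any isolate surviving after either will go to review as potentially serum resistant.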